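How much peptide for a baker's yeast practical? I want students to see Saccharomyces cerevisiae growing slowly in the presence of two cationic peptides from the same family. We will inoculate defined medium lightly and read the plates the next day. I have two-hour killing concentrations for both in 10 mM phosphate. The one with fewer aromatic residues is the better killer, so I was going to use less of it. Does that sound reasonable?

Best answer: Don't rely on that ranking, because it can reverse in medium. A less hydrophobic peptide can excel in dilute buffer and then need tens of times more once salts are present. An aromatic-rich relative may suffer only a small penalty, which your light inoculum, long incubation and easier endpoint can cancel. Its slow-growth dose could be lower than the killing concentration you already have. Scaling both up equally would not fix this either.

First repeat the killing test in phosphate-buffered saline, which tells you more about salt tolerance than composition does. Then make a separate twofold series for each peptide, from about 0.4 to 100 μM, with the medium, inoculum and timing the class will use. Read XTT reduction, find the concentration that cuts the signal by 90%, and start at a quarter to half of it. Check that those wells grow well, though less than untreated ones, and that most cells exclude propidium iodide.

This reasoning comes from limited Candida evidence, so let your own plate set the numbers for baker's yeast.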